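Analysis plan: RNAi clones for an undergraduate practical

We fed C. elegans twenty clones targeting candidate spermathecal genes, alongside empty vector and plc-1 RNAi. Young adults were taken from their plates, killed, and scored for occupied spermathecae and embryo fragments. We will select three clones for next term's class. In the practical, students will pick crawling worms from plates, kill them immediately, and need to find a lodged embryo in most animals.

Clones will be selected directly from the occupancy counts. Such counts can mislead when they are used to declare a gene unnecessary for contraction, because some knockdowns look normal off the plate yet fail transit when immobilized, possibly through losing the help of body movement. That kind of conclusion would require ovulation movies. Our class needs strong trapping in worms that have been crawling freely, which is exactly the condition we scored. A defect that appeared only under immobilization would be of no use to the students, so no filming is planned.

We will first confirm that plc-1 RNAi gives nearly complete occupancy and that empty vector is low. We will then calculate the occupied fraction for each clone, rank the clones, and take the top three, provided that most animals on each show a lodged embryo. Fragments will be noted because they may confuse beginners. The chosen clones will be recounted on fresh plates before term. The others will be recorded as less suitable for the practical and set aside.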